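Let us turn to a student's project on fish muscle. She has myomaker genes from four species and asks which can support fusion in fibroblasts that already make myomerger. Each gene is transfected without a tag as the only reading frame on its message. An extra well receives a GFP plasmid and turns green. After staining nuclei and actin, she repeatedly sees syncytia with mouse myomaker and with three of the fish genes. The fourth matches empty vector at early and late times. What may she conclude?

Before you accept a blank well, ask what was on the transcript. People often put IRES-GFP after their gene so that they can see the transfected cells. That arrangement can make a feeble but working fusion protein appear dead while the cells shine happily. We don't know the mechanism or how many protein families are affected, but the check is easy: express the untagged gene by itself and look again.

Now look at her plasmids. That is exactly how she expressed the genes in the first place. Her fluorescent marker never shared a message, or even a well, with myomaker, so it cannot account for the missing fusion. She has no reason to reclone.

We therefore read the experiment in the ordinary way. The mouse protein shows that the cells are competent, and empty vector sets the background. Three fish proteins support fusion, and the fourth gives none that she can detect in this system. She can write that down today. If she wants to know why, she should next ask whether that protein is made and reaches the surface.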